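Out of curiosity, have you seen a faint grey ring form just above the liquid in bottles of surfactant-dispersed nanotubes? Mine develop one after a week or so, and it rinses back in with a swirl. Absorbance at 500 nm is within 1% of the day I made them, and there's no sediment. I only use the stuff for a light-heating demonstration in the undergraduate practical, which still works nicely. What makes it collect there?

It's most likely a drying line, rather like a coffee ring, and it's a familiar effect with dispersions. Surfactant solution wets the wall well, so a thin film extends above the meniscus and is renewed whenever the bottle is moved. Water evaporates from that film, even in a capped bottle as the room warms and cools, leaving a little surfactant and some nanotubes behind. Bursting bubbles can add to it. Nanotubes absorb so strongly that a tiny amount is visible, and the surfactant stranded with them lets them rinse back in.

With steady absorbance and no sediment, your dispersion is fine. Just give it a gentle swirl before the practical and keep using it.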